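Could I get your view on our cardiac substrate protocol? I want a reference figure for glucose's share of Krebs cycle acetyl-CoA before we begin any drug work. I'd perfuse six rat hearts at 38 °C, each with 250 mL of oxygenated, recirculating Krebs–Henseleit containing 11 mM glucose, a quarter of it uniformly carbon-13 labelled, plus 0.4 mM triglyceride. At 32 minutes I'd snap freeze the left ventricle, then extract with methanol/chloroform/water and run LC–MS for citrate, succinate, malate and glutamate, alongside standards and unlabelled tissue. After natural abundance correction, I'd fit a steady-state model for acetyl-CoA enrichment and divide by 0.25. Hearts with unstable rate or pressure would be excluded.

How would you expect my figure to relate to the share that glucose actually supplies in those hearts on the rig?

On the face of it, your figure should match the real share. Each labelled glucose gives two M+2 acetyl units, so if glucose supplies 60% of acetyl-CoA, enrichment will be 15%, and dividing by 0.25 recovers 60%.

Could the answer depend on your choosing a quarter labelled? Enzymes would have to discriminate appreciably against labelled glucose, and carbon isotope effects are a few percent at most. Changing the fraction changes the mass patterns, but the model accounts for that, and you've corrected for natural abundance.

What about which metabolite you fit? That would matter if one pool were still far from its plateau. Glutamate is the large, slow one, but a beating heart turns it over within minutes, so little lag should remain at 32 minutes. All four then report on the same acetyl-CoA. The supply is steady too, since the heart will use only a few percent of your 2.75 mmol of glucose.

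So I'd expect a good estimate of perfusate glucose's share under these conditions, and I'd use it as your reference.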